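When does a low value mean what its label says? In land cover layers merged from several maps, a low forest score may mean few trees, or merely that the maps conflict. Species living where classification is poor can therefore appear to avoid forest, along with almost everything else.

In super-resolution microscopy, low correlation between two labelled proteins suggests that they occupy different places. Yet a rare protein yields few photons and patchy labelling, which probably lowers the correlation by itself. Each number has a second input that its name conceals.

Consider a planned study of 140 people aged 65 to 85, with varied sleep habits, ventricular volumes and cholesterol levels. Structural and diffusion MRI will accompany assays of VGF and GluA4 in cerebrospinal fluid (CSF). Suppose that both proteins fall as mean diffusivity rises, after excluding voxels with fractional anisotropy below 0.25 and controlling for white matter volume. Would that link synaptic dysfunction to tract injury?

These subjects are unequal in a possible second input, and those at its extreme may be misclassified. Ventricular volume stands where map conflict and rarity stood, except that it may reach both variables. It may lower concentrations by dilution and lift diffusivity through CSF contamination, pushing the slope negative without the proposed biology.

Neither stated precaution excludes this. Before interpreting the result, regress ventricular volume on intracranial volume and add the standardised residual as a covariate. Treat VGF and GluA4 separately, since one may withstand adjustment while the other does not. Calculate attenuation as 1 − (adjusted coefficient / original coefficient), and give confidence intervals. Substantial attenuation leaves the association inseparable from ventricular enlargement, without proving it an artefact, because enlargement also accompanies true neurodegeneration.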